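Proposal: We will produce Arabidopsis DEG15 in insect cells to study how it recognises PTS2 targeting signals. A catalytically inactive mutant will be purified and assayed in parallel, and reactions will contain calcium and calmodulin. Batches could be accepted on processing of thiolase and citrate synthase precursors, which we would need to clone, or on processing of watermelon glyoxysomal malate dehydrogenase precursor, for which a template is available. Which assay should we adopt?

Review: Many readers will fear protease carried over from the host, but the parallel mutant should reveal that. My concern is an acceptance test that a poor batch could pass. A sufficiently fragile junction gets cut in the right place by enzymes that recognise no signal at all, so a correct product need not imply a correctly working enzyme.

The malate dehydrogenase precursor has such a junction. An unrelated cysteine endopeptidase generates its mature form, and so does bacterially made Arabidopsis DEG15 behaving as a general protease. Whether your insect-cell enzyme behaves that way is unknown. If it does, the second assay would commit you to studying recognition in material that lacks it.

Adopt the first option, since malate dehydrogenase cleavage in vitro is no proof of native processing. Mix 10 µL each of fresh enzyme and radiolabelled precursor, and incubate at 30°C for three hours and overnight. Accept a batch only when both thiolase and glyoxysomal citrate synthase give discrete mature bands missing from mutant and buffer controls. The assay still needs validation, ideally with plant-derived dimer. Please also budget for complementing a deg15 knockout, because soluble bacterial enzyme can fail despite calcium and calmodulin, and yours might too.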